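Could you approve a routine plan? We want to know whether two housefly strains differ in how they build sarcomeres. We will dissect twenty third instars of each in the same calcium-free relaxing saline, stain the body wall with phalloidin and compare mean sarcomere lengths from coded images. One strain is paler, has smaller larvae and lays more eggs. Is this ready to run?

Most people would ask about contraction during dissection, but your shared relaxing saline addresses that. My concern is that the groups differ in a second quantity that could move the readout. Whichever has more of it then gets credit for the property under test. In brain imaging, smoothing confined by anatomy can outscore ordinary smoothing simply because it averages less, and anatomy gets the praise.

Your second quantity is size. Drosophila sarcomeres can lengthen with growth even within the third instar, so your smaller strain might falsely seem to assemble them differently. Laboratories report mixed results, and for houseflies this is only a suspicion.

Run a pilot first. Choose one identifiable muscle, pin consistently, and plot sarcomere length against attachment-to-attachment fibre length within each strain. If they rise together, compare larval means within a common fibre-length window, fixed beforehand. Drosophila workers have used 400–500 µm, but take yours from where the strains overlap. Compare body shape and crawling too, because in Drosophila the Tubby marker shortens sarcomeres and reduced contraction can lengthen them.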